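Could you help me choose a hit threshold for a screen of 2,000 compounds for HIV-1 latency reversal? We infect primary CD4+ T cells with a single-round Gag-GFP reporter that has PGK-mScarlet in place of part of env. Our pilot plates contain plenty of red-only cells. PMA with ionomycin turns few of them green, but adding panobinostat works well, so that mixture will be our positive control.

A cell turns green only if its provirus supplies enough Tat and Rev. Your cassette occupies their intron and may deplete both, so good compounds could miss any threshold. The panobinostat mixture offers no reassurance, because activators combined with histone deacetylase inhibitors can largely override Tat deficiency.

1. Confirm the problem, since experience elsewhere is mixed. Compare gag-normalized tat/rev RNA after transfecting reporter and parent. Low levels, together with your weak PMA response, would implicate the construct. Supplying Tat in trans should then increase the green share.
2. Screen with a reporter whose cassette follows the second tat and rev exons, sacrificing Nef. It should retain a separate env deletion and intact splice sites, Rev response element, polypurine tract and 3′ LTR.
3. Titrate old and new reporters, comparing double positives over all red cells at equal total infection. Higher doses shrink the latent pool, so hold infection steady across screening batches too.
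4. Follow the cells beyond five days, because many early silent cells activate unaided. Then set your threshold from fresh vehicle controls.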